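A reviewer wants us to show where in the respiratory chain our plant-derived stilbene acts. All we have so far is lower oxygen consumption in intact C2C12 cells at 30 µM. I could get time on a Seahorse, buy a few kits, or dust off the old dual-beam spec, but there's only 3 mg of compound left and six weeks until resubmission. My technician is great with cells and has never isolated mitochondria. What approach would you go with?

I'd use the Seahorse with permeabilized C2C12 cells. It locates the block without isolating mitochondria, and 3 mg of a typical stilbene makes over 200 mL at 30 µM.

1. In week one, optimize seeding (start near 10,000 cells per XF96 well) and permeabilization (about 1 nM XF PMP in mannitol and sucrose assay buffer with 4 mM ADP). Wash quickly and start promptly, because cells lift.
2. In weeks two and three, test vehicle and 3, 10 and 30 µM compound with 10 mM pyruvate plus 1 mM malate, 10 mM succinate plus 2 µM rotenone, and 10 mM ascorbate plus 0.1 mM TMPD with 2 µM antimycin. Include known inhibitors and an azide blank for TMPD.
3. Follow ADP with titrated FCCP. Relief of inhibition points to ATP synthase, a known resveratrol target, or to nucleotide or phosphate transport.
4. Use weeks four and five to reach three independent experiments and confirm the site.

Losing only pyruvate respiration suggests complex I or substrate supply, which glutamate plus malate helps distinguish. Losing only succinate indicates II, losing both with TMPD spared indicates III, and losing all three indicates IV.

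Confirm with one kit that includes mitochondria, or the spec on freeze-thawed cells if you need kinetics. Run compound-only blanks, since phenolics can react with assay reagents such as cytochrome c and ferricyanide. For complex III, plot the total and antimycin-insensitive rates beside their difference at each dose, because a rising background with a steady total can pass for inhibition even with matched blanks. Keep DMSO aliquots frozen and dark, because stilbenes photoisomerize.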